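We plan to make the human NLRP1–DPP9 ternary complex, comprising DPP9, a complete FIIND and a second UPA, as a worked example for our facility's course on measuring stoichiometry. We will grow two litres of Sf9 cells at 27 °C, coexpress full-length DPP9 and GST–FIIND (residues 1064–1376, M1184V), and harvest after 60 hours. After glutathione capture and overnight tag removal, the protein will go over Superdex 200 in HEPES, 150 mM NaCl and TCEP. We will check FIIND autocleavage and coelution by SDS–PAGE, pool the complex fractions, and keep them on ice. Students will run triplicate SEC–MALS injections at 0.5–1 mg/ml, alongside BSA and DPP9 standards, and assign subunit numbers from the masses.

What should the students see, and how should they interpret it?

Your gel could look perfect without any ternary complex being present. Would it show different bands if the second UPA were missing? It would not, because SDS separates the halves of a cleaved FIIND even if they were tightly associated in solution.

The rest cannot be worked out from the plan and rests on a small amount of experimental data. Cleaved FIIND generally stays in one piece, supplying little free UPA, and its micromolar binding to DPP9 largely fails on dilution in SEC–MALS. Expect mostly DPP9 dimer at 190–200 kDa, with a little FIIND eluting later.

I would coexpress a separate SUMO–UPA, joined directly at residue 1213 so that processing in the cells leaves the native N-terminus. Other labs report mixed outcomes, so rehearse the injections with your original preparation as the control. Students should assign ternary complex only if added UPA produces a heavier species. A mass around 250–265 kDa would fit a DPP9 dimer carrying one FIIND and one additional UPA.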